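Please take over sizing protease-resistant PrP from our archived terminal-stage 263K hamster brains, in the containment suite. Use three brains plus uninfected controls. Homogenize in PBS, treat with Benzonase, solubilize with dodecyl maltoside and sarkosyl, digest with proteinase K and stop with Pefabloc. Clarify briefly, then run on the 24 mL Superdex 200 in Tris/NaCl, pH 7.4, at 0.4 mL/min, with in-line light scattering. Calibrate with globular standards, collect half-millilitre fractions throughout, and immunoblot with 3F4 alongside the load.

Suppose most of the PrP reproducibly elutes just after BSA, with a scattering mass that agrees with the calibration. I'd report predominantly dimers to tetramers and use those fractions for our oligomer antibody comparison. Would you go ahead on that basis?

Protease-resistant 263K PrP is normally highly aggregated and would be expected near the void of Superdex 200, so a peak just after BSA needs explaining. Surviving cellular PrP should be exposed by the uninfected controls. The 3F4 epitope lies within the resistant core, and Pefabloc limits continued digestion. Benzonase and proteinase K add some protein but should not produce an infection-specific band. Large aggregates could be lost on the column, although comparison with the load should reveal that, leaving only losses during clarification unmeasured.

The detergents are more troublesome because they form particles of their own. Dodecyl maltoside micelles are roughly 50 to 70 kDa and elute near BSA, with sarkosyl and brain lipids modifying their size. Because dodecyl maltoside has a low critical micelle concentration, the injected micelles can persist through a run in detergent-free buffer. Since PrP is a trace component of the digest, the scattering mass may simply be theirs.

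Why, then, would normally aggregated PrP emerge exactly where the detergent does? It may have been dispersed into tiny particles, but these mild detergents usually leave prion aggregates standing. Alternatively, it may have been delayed. Large hydrophobic particles moving ahead into detergent-free buffer could cling to the resin until the trailing micelles wash them off, although evidence for such a delay is mixed across laboratories. That would give a reproducible late peak with good recovery, and the calibration, which assumes no binding to the resin, would greatly understate its mass. Large multimers are therefore a serious possibility, although preparations vary and each needs its own measurement.

The size should be reported as undetermined, and the antibody comparison should wait for two checks. First, repeat the run with both detergents in the running buffer, where a shift toward the void would suggest adsorption. Second, run the load and the original peak on sucrose velocity gradients with size standards. Accept small oligomers only if the PrP stays near the top, and trust sedimentation if the methods disagree.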